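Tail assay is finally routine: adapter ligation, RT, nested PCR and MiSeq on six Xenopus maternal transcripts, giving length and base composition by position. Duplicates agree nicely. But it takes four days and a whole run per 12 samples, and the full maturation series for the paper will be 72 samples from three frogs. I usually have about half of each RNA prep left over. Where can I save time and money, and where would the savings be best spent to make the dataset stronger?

Your biggest saving is putting all 72 samples on one or two runs. That is only 432 sample and transcript combinations, so 10 million usable reads averages over 20,000 each. Subsample an existing run to confirm that a few thousand reproduce your results, allowing more for rare non-A bases.

Use dual indexes, keep your current PhiX level and balance the amplicons before pooling. Drop routine technical duplicates and work in plates, with each frog's full series together so that batch doesn't track maturation. Carry one reference RNA across batches.

I'd spend the savings in this order:

- Check composition by ribodepleted RNA-seq on leftovers from key stages. Amplicons may greatly overstate U at the start of the tail, and reanalysing them can't exclude that. Compare the presence, frequency and position of non-A bases, aiming for at least a few dozen reads crossing each UTR/tail junction. Interpret what agrees and report the rest as possibly technical.
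- Add synthetic RNAs with known tail lengths and compositions before ligation. Duplicates share any ligation, PCR or homopolymer bias, and pure A standards estimate your false non-A rate.
- Use leftover RNA to check lengths for two or three transcripts at key stages without PCR, by RNase H northern with and without oligo(dT). Nanopore direct RNA is better if you also want a transcriptome-wide view, though scattered U's may be miscalls.
- Add a fourth or fifth frog if the first three differ, since females are your biological replicates.
- Run random-primed qPCR on the leftovers to distinguish tail changes from transcript loss.

If your adapter lacks a UMI, pilot one before starting. Record GVBD timing for each frog too, so you can align the series.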